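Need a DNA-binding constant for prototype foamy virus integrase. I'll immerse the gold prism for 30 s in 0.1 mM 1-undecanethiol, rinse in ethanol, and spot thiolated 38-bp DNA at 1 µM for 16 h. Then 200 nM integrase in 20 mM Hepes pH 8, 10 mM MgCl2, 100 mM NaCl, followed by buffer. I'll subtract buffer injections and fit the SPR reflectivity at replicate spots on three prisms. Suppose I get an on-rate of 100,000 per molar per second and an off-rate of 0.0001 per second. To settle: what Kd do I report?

Dividing the off-rate by the on-rate gives me 1 nM, but I need to know what the integrase is binding to. 1-Undecanethiol ends in a methyl group, so even a brief immersion leaves a hydrophobic layer, with the DNA inserted at its defects. Proteins readily adsorb to such surfaces, often almost irreversibly, and integrase is prone to sticking and aggregating.

What does my subtraction remove? A buffer injection corrects drift and injection artefacts, but it contains no protein, so adsorption stays in the signal. Could that be small? An adsorbed protein layer is roughly 1 to 3 ng per square millimetre. A sparse DNA layer of around a trillion molecules per square centimetre, each binding a roughly 90 kDa dimer, would give about 1.5 ng per square millimetre. The unwanted signal could therefore equal or exceed the wanted one, and three prisms would reproduce it faithfully. Even subtracting a DNA-free area wouldn't reliably cancel it, because DNA changes both the charge and the accessible hydrophobic area.

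The rates don't reassure me either. At 200 nM, association would have a time constant of about 50 seconds, while dissociation would have a half-life of nearly two hours. That is just what protein sticking to a surface could look like. A ten-minute wash would show only a 6% fall, and one concentration cannot test the assumed binding model.

I wouldn't report a DNA-binding Kd from these data, since the apparent 1 nM probably includes substantial adsorption and cannot be corrected afterwards. I'd replace the undecanethiol with an oligo(ethylene glycol)-terminated thiol, confirm that integrase gives almost no signal on DNA-free areas, and use those areas as the reference. Then I'd fit a concentration series with long dissociation phases and check the result in solution, for example by fluorescence anisotropy.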